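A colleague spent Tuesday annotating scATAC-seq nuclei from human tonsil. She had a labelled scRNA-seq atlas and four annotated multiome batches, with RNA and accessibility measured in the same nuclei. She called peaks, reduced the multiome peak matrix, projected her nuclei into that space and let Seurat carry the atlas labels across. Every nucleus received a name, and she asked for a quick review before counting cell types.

I would rerun this with gene activity scores. Any one nucleus misses most peaks, so pooling by gene can lower label error despite discarding distal enhancers. Count fragments over each gene body plus 2 kb upstream, normalizing multiome and query identically. Keep the multiome as the bridge, recompute its ATAC reduction from these scores and project the query into it. The evidence for this choice is narrow, so let each batch predict the other three from ATAC alone, and compare both inputs by their mean per-type misclassification rate.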